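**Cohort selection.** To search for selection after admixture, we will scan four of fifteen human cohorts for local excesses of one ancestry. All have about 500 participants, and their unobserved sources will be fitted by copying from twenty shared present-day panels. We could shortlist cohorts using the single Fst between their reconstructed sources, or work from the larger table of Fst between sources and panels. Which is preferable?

**Reviewer's note.** Ancestry here is read through a set of references, and a reference equally close to two alternatives casts no useful vote between them. The first option ignores those votes. It could select a cohort with distant sources but indifferent panels, where uncertain calls would probably flatten a real ancestry peak.

Use the table. Among real populations, divergence between inferred sources can be nearly useless for predicting expected accuracy, whereas the table yields a somewhat better indicator, Rst. For each panel, subtract one source's Fst from the other's, square the result and divide by the mean of the two. Average the twenty values, and shortlist cohorts that rank well on both this and expected accuracy. Since Rst is a rough guide and the model can flatter itself, test the finalists with simulated mixtures whose true sources are kept out of the panels.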